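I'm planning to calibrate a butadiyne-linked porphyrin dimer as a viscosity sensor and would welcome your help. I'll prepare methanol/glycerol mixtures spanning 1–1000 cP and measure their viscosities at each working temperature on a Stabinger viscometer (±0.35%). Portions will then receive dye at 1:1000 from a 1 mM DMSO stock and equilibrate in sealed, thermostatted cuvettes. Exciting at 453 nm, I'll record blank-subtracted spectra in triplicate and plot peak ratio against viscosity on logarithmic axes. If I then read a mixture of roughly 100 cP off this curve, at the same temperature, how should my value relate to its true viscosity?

Calibration against a viscometer relies on the liquid being homogeneous and Newtonian, and on the probe feeling the same friction as the bulk. Methanol and glycerol are miscible small molecules, much smaller than the dimer, so these conditions hold well. A polymer solution or membrane might violate them, but this unknown belongs to the calibration's own solvent family.

One possible mismatch is that viscosity is measured before the dye is added, so the cuvettes contain 0.1% DMSO that the viscometer never saw. A rough logarithmic mixing estimate, using 2 cP for DMSO, gives a decrease of 0.4% at 100 cP and 0.6% at 1000 cP. Even several times that would be comparable to ordinary ratio and fitting errors. An unknown dosed identically also undergoes the same shift, so the error essentially cancels. Water uptake or methanol loss could matter more, but sealed cuvettes limit both, provided the portions are transferred promptly and mixed thoroughly.

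The reading should therefore match the true viscosity, about 100 cP, within the calibration's scatter, with no appreciable systematic bias. That scatter will probably be several percent, as a rough estimate, because fluorescence precision and local curve fitting will dominate over the viscometer's 0.35%.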